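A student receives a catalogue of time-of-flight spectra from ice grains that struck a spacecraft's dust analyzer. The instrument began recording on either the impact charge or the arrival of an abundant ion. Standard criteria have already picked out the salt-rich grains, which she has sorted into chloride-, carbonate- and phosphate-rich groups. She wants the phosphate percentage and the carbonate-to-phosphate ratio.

1. Dividing by all salt-rich spectra is the usual approach, but it can understate phosphate. Why?

When Na⁺ starts a recording, its own line is omitted, and that line helps define the class. Cluster peaks still identify chloride and carbonate grains as salty. Phosphate grains lack those clusters and may never enter the count.

2. What should she calculate instead?

She first finds f, the impact-triggered share of the class. If all k phosphate spectra are impact-triggered, the probability of that happening by chance is f^k. If this is small, she reports p = k/N with an exact binomial interval, where N counts only impact-triggered salt-rich spectra. She recounts carbonates in that same subset for her ratio. With f near a third, the phosphate percentage roughly triples.

3. How far can she trust the result?

The explanation rests on few events, and she will overcorrect if phosphate grains trigger on impact more readily. She should reclassify complete spectra with everything through Na⁺ removed to see which subtypes disappear, and give the unrestricted percentage as a low estimate.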